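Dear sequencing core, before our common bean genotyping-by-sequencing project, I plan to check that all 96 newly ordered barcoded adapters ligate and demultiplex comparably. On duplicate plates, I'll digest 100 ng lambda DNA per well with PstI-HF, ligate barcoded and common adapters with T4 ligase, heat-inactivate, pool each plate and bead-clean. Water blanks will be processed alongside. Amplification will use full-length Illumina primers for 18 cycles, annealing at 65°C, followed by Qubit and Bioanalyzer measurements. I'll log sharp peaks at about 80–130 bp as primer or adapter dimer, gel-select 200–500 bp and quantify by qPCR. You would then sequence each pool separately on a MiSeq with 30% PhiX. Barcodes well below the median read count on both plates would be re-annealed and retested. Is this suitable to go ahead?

The first thing to check is whether lambda gives us anything to sequence. PstI cuts its 48.5 kb genome a little under thirty times. Many fragments are too long, but once adapters and primers add roughly 130 bp, we should have roughly ten products in the selected window. That would be a poor genotyping library, but it is enough for counting barcodes. Every well receives the same fragments, so size and amplification biases are largely shared. The dam and dcm methylation in ordinary lambda preparations does not block PstI.

With so few fragments, the Bioanalyzer will show discrete peaks, so could we mistake real products for dimers? A complete product carries both adapter sequences plus an insert, which puts useful molecules well above 80–130 bp. A very short insert might run near the dimer, but losing it affects all barcodes alike. Gel selection should remove most dimers before they consume reads, and the water blanks help reveal products that arise without template.

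Low sequence diversity is another concern, since every read passes through the same PstI remnant into a handful of inserts. However, the 96 barcodes diversify the opening cycles, and 30% PhiX should be ample on a MiSeq. Eighteen PCR cycles are unlikely to conceal a weak adapter, because we pool first and amplify with common primers, so individual wells cannot catch up at separate plateaus. Inactivating the ligase before pooling prevents leftover adapters from joining another well's fragments. A single pipetting failure could mimic a bad adapter, but requiring low counts on both plates, followed by retesting, handles that.

Lambda won't predict locus coverage in bean, but it presents the same PstI overhang, and our question is only whether the adapters ligate and demultiplex comparably. I am fairly confident that none of these risks is large enough to mislead us on that question, so we should go ahead as planned.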